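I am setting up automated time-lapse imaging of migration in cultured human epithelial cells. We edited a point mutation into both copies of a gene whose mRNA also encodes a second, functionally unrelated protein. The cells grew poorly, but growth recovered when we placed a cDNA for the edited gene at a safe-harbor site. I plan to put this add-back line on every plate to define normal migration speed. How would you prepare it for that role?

Remake the add-back with both coding sequences intact in their native arrangement, unless you can show that the second protein is unaffected. Your edit sits on its message too and could lower its production. Cells might then grow adequately but migrate slowly, masking defects elsewhere on the plate. Blot that protein in replicate in parental, edited and both add-back lines, normalizing first to loading and then to parental cells. This effect is known from one fly allele, so let those measurements decide, and confirm that your reference migrates like the parental line.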